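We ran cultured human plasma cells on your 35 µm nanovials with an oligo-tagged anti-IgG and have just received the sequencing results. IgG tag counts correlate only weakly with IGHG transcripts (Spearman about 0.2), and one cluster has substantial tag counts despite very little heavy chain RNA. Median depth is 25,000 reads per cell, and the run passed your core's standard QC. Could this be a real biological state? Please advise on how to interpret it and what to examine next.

The weak correlation could well be real, but I would treat the cluster as technical until it passes a few checks. Plasma cells carry abundant heavy chain RNA, and secretion also depends on translation, folding and export, so a Spearman of 0.2 is plausible. Strong secretion with almost no heavy chain RNA is harder to explain. Your depth is ample for such an abundant transcript, but standard QC does not establish that each barcode represents a healthy cell in its own nanovial.

I would examine these possibilities in order:

1. The cells may have died or been damaged after secreting, leaving IgG on the vial. Compare total UMIs, genes detected and mitochondrial fraction across clusters. Low complexity with high mitochondrial content supports excluding them.
2. The barcodes may represent cell-free vials or tag aggregates with ambient RNA. Compare their profiles with empty droplets in the unfiltered matrix, and check isotype tags if included. If they match the background, tighten cell calling and correct for ambient RNA.
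3. The IgG may have come from another cell, through cross-capture or a second occupant that was lost. Cross-capture can happen during loading, even on ice, when concentrated plasma cells share liquid with every vial. Healthy IgM, IgA or non-plasma cells with high tags suggest IgG from another cell. Use those populations elsewhere in the dataset to estimate background.
4. Heavy chain reads may be undercounted. Sum IGHG1 through IGHG4, confirm that immunoglobulin genes were retained, and inspect the locus for discarded multimapping reads, particularly if light chain RNA is strong.

Then recalculate the correlation within good-quality IgG plasma cells, by donor. A real state becomes credible if the cluster retains normal complexity, expresses XBP1, MZB1 and PRDM1, and recurs across donors. Tags accumulate over the incubation whereas RNA is an endpoint, so a recent shutdown is possible.

If it survives, repeat with a viability sort just before loading, spiked-in non-secreting cells and a 30 minute secretion period, since longer capture can saturate vials and flatten differences between secretors. To intercept stray IgG, add unconjugated anti-IgG at about 25 µg/mL to the cells before they meet the vials, then wash it out before warming so it does not compete for the real signal. The benefit may vary, so check by flow, with and without blocker, that the non-secretors dim while the bright population holds. Sorting on a cluster surface marker for IgG ELISpot would provide independent confirmation.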